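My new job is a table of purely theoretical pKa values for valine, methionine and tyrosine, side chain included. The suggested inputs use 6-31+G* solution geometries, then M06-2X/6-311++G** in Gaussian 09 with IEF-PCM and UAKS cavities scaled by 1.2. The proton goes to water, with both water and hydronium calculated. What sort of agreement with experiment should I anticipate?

Each entry relies on errors cancelling between two solvated species of different charge. But a cavity that nearly contains a compact electron cloud contains a diffuse one less well. The model has to deal somehow with the uncontained remainder, and any shortcoming there won't cancel evenly.

My diffuse species are the zwitterions and anions. That tells me where to look, though the sign is something I simply have to know: this combination tends to overestimate, and can do so by about two units. Escaping density is probably partly responsible. I'd be tabulating acids that look too weak.

I can expect about 0.5–1 unit less error from D-PCM, so long as it explicitly compensates for that charge. Otherwise I gain nothing. I'll keep the geometries and the moderate basis, and change every single point, including water and hydronium, to `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Backbone values should then typically miss by one or two units, while tyrosine's side chain may still be several units high. Before filling in the table, I'll test the setup on water autoionization, where pKw = ΔG/1.364 − 3.48, with ΔG in kcal/mol, should give about 15–16.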